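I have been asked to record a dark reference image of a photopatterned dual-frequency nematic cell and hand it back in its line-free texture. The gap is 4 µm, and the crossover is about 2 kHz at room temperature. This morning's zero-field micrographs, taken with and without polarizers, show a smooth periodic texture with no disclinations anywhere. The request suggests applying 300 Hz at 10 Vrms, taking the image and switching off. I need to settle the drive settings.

Would low frequency alone be enough? It becomes unreliable when a cell starts with a metastable disclination grid, which can partly return after switch-off. That calls for sweeping down through crossover first to destabilize the lines.

This cell is already line-free, though, even when viewed without polarizers. There is no network to break up, and I only need to stand the director upright for a while. I will apply 300 Hz at 10 Vrms as requested, take the image once it is steady, switch off and let the cell relax.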